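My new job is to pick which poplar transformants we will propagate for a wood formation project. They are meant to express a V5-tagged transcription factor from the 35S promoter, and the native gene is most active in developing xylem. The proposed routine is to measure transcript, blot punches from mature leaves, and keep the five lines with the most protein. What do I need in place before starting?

I need to know that a leaf punch can show this protein at all. In wheat, constitutive HA-tagged PLATZ1 is invisible on blots of expanded seedling leaves despite ample RNA, and the proteasome is partly responsible. Young stems and apices with their nodes do give a band. Those tissues might degrade it more slowly or might synthesize it faster.

A different factor in a tree is a long way from that case, so xylem is just my best bet. I'll take one line with high transcript and run equal total protein from xylem scrapings and mature leaves. The gel also needs both tissues from untransformed poplar and a known V5-tagged protein.

Should the leaf lane be empty, I'll make protoplasts from that line's leaves, split them between 50 µM MG132 and DMSO alone, and collect at zero, two and four hours. A transient transfection wouldn't settle the sampling question, since PLATZ1 looks strong that way even though stable leaves are blank.

All transcript-rich lines stay for now. I'll choose my five from same-age samples of a tissue that passes the pilot, using punches if they do.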